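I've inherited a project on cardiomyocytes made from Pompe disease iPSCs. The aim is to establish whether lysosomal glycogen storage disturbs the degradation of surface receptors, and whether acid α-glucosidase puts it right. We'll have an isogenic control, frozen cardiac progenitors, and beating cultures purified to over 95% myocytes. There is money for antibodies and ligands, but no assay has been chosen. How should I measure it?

Contaminating fibroblasts are the standard concern with bulk measurements, but at that purity they should contribute little. The harder matter is that "degradation of surface receptors" names a family of itineraries, and any assay follows just one. Damage confined to one itinerary is invisible from the others, and so is its repair.

If I reach for EGFR by habit and it behaves normally, I may dismiss both a real defect and a real benefit of treatment. There is a modestly supported precedent in another storage disease. Mucopolysaccharidosis VII neurons can dispose of EGFR while failing to degrade the coxsackievirus and adenovirus receptor (CAR), conceivably because CAR enters through lipid rafts. Replacement enzyme fixes this, and progenitors never show it. Whether Pompe heart cells do anything similar is only a suspicion, which a comparison of receptors should test.

I'll pair EGFR with CAR in control, patient and treated myocytes, including progenitors only to assess stage dependence. Separate wells will receive EGF or canine adenovirus type 2 fiber knob protein at 200 ng/mL for 15 minutes at 4°C, followed by ligand-free medium at 37°C. I'll begin by blotting EGFR out to 24 hours and CAR out to 2. Those conditions come from neural progenitors, so I must first get clear loss of both in control myocytes. If only one persists in patient cells, I'll call the defect cargo-selective and assess the enzyme on that receptor.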